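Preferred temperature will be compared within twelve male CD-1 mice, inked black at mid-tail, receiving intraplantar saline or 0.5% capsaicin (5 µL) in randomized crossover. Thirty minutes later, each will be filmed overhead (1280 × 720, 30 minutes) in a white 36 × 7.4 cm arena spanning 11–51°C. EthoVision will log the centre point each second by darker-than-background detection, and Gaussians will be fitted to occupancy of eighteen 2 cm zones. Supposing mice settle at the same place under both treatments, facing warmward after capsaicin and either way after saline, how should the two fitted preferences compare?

The fit depends on whether the logged point is really the body's centre. CD-1 mice are albino, so in a white arena, darker-than-background detection will pick out the black ink and follow the mid-tail. That lies roughly 6–9 cm behind the body centre, less if the tail is curled. With a gradient averaging 1.1°C per centimetre, the offset is roughly 7–10°C, or three to four zones.

The crossover would cancel this error only if orientation were alike under both treatments. After capsaicin, mice face warmward, so the mark lies consistently on the cold side. After saline, it falls on either side, giving a broad or two-peaked distribution centred near the true position, although a single Gaussian may fit it poorly. The videos should therefore be rescored for body position, or the mice filmed against a dark floor with lighter-than-background detection.

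As planned, the capsaicin fit will be narrower and appear colder by several degrees, up to roughly 10°C, even though the mice settle at the same temperature.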